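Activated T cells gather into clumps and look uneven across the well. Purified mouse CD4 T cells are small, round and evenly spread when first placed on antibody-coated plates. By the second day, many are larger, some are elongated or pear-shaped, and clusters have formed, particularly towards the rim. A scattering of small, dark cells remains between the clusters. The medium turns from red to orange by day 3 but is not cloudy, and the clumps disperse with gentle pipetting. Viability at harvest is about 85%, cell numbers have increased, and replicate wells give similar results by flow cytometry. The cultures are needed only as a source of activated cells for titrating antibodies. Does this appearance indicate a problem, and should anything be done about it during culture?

No, this is what a healthy activated T cell culture looks like, and you don't need to do anything about the clumps. Stimulated cells enlarge, elongate as they crawl, and stick to one another through adhesion molecules such as LFA-1. Their gathering towards the rim usually reflects how liquid moves in the well, and the small, dark cells are most likely ones that died or never responded, as expected at 85% viability.

Leave the clusters undisturbed until harvest. Clear, orange medium on day 3 just means that the cells are growing. If it turns yellow, or you want to keep them longer, split them to about 0.5 to 1 million per ml in uncoated wells with fresh medium and roughly 50 U/ml IL-2.

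For the titrations, disperse the cells and pool the wells so that every dilution sees the same sample. Include a viability dye and a singlet gate, and mix in some unstimulated cells when titrating activation markers, which gives you a negative population in every tube.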